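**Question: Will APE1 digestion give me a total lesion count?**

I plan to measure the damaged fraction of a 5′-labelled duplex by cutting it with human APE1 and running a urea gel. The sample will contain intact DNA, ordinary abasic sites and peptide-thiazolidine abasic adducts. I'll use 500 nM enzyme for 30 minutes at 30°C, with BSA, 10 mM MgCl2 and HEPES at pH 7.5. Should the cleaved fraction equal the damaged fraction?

**Best answer**

Your count requires unlike targets to respond under a single condition. When their working ranges differ, the one that the condition suits gets detected and the other seems absent. Microbiologists meet this with indole, which protects Pseudomonas against an antibiotic. Some mutants appear unprotected at the normal strain's dose, yet are protected at another.

Your buffer is that single dose, and it suits ordinary abasic sites. Expect those to be cut and nearly all surviving adducts to be missed, so you'll underestimate the damage.

Even micromolar APE1 barely incises this adduct in your buffer. For reasons unknown, it needs nucleotide incision conditions: 0.1 mM MgCl2 at pH 6.8. Digest a second portion that way, allowing for any EDTA in your stocks. About 20 nM enzyme saturates the reaction, and the half-life is still roughly 17 minutes, so follow the adduct band for an hour or more beside an enzyme-free sample.

With your present label, both lesions give the same product. Label the 3′ end instead, and look for the slower, peptide-bearing fragment to confirm that the adducts themselves are being cut.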